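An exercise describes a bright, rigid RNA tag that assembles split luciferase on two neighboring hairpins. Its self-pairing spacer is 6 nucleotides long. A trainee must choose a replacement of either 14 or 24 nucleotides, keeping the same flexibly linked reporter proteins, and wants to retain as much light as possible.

Luminescence appears when the RNA helix orients the enzyme halves so they can join.

**1. What rotation does each replacement add?**

Subtract the original length, halve to get base pairs, and multiply by 33 degrees. The results are about 130 and 300 degrees, loosely a half and a full turn.

**2. Why is the shorter replacement riskier?**

Misorientation can abolish light despite flexible linkers, while extra distance in alignment only lowers it. Choose 24.

**3. Is that certain?**

No, support comes from one scaffold family. Check folding and measure a spacer series for a dip and recovery.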